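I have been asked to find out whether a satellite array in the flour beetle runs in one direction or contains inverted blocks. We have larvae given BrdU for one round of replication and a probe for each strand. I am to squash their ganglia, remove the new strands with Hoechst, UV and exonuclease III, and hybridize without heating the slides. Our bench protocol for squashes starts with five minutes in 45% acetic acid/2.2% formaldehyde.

That first step needs changing. I would infer an inversion from one probe marking both sisters, so DNA must become single-stranded only where the BrdU strand was removed. Even five minutes in 45% acid can give signal without BrdU, probably because acid-induced breaks let the exonuclease into either strand. I could end up mapping inversions that my fixative created.

I will fix for 4–5 minutes in 13% acetic acid/4% formaldehyde instead. One milliliter takes 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water. My solutions will contain 1 mM EDTA, except for the digest and the rinse before it.

I also need larvae that never received BrdU, carried through every step. Their chromosomes should be essentially dark. If they light up, I will reduce the acid further until they are blank and the spreads are still readable. The recipe comes from practical experience with fly testis rDNA and is not a proven optimum, so this control decides whether I can trust it in beetles.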